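Under 480-nanometre light, a cell carrying a fluorescent voltage sensor shows a crisp rim. Switch to 400, and internal spots appear, probably because those compartments are acidic. They don't respond to surface voltage, yet a whole-cell measurement includes them and gets the voltage wrong.

Immunologists have a related difficulty. Their routine PCR test for a transgene's RNA can light up thymus cells that supposedly don't make the protein, possibly because it detects the noncoding strand too. In both cases, being detectable is no proof of doing the job.

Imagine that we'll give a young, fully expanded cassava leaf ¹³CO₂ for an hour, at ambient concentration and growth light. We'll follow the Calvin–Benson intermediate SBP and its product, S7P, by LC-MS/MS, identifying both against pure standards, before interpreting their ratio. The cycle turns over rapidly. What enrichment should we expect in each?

Our extract pools the whole leaf, as that image pooled the whole cell. Cycling SBP is the responsive rim. Anything else in its peak would dilute the label and inflate the amount. Analogy can't tell us how much, but in cassava, expect SBP to level off around forty percent while S7P reaches roughly twice that. Total SBP:S7P would exaggerate the restriction between them.

The unlabelled material could be a separate pool or an indistinguishable compound, and standards won't tell you it's there. We have no pixels to exclude, so let the isotope do the selecting. For each compound, take one minus the wholly unlabelled fraction at the plateau, and multiply by its amount. Report the ratio before and after, stating your assumption that the active pool has turned over completely.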